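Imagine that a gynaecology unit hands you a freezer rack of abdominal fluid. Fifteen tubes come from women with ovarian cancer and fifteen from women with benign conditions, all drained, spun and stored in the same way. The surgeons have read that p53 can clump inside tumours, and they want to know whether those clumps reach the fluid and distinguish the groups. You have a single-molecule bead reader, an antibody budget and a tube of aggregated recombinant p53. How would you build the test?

Most of you would put one monoclonal on both sides of the sandwich, since a monomer cannot bind it twice. But healthy p53 forms dimers and tetramers, which repeat the epitope too. That is probably why this design reads high in control plasma.

So capture with DO-1, which binds regardless of conformation, and detect with biotinylated PAb240, whose epitope appears on unfolding. The support for this pair comes from plasma, and you must test it in abdominal fluid.

First, and most importantly, compare DO-1 and PAb240 as detectors on at least ten cancer and ten benign samples. Choose whichever separates them and leaves the benign ones near the blank, even if it is several times dimmer. Expect your recombinant tube to favour DO-1. It cannot show you the background from a patient's normal protein.

Second, for those runs, bath-sonicate 20 µL of sample in ice water for five minutes and add 80 µL of diluent. Capture for 30 minutes at 30°C. Apply 0.3 µg/mL detector, then 150 pM streptavidin-β-galactosidase, for ten minutes each, washing after every step. Tune the concentrations by signal-to-blank ratio and dynamic range.

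Third, calibrate. Recombinant aggregates vary in size and structure, so keep them as positive controls. Couple equal amounts of both PEG-spaced epitope peptides to 15 nm carboxylated silica using EDC and sulfo-NHS. Fit a four-parameter logistic curve with 1/y² weighting, report particle equivalents, and take the detection limit from the blank mean plus 2.5 standard deviations.

Fourth, challenge your result. Check that separation survives normalisation to total protein, and investigate extreme readings for anti-mouse antibodies. Because PAb240 also binds unfolded monomers, use the same pair for pull-down and super-resolution imaging, looking for clusters larger than denatured monomer gives. Any cutoff then needs validation in independent patients.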